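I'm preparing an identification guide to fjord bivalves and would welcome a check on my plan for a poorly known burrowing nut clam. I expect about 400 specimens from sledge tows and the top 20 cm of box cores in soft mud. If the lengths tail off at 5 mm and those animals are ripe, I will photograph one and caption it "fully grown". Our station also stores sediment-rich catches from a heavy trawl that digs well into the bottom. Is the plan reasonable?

A length distribution reflects both what lives in the mud and what the gear retrieves. Among deep-sea thyasirids in soft trench sediment, cores and sledges can return plenty of small shells while missing bigger, differently shaped ones. Don't assume your nut clam has such a form, but check before using that caption. Four hundred specimens could share one bias, and ripe clams may still grow.

Spend your effort on sorting the stored trawl catches. There is only slight evidence that trawls do better, so compare the largest shells from each gear yourself, including those identified as other nut clams. If bigger ones appear, try larval shell characters or DNA to confirm the match. Measure a series to 0.1 mm and illustrate small and large shells separately. Give the gear, sieved depth, ripe size and observed maximum.

Keep your caption if deep, voluminous hauls from several sites yield many clams that also stop at 5 mm. Revise the entry if they yield larger ones. Failing either, print "To 5.0 mm in the material examined; full-grown size and shape unconfirmed."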